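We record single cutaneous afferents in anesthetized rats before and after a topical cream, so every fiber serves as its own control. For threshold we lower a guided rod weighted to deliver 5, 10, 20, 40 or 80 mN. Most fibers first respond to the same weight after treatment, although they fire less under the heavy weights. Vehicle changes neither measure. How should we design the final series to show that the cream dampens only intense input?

Replace the weights with a continuous, feedback-controlled force ramp for threshold testing, and read the force at the first evoked spike. Your loads double each time, so a fiber that goes from 11 to 19 mN first responds to 20 mN on both occasions. Pairing removes variation between fibers, but cannot recover what happened between weights.

Mark the most sensitive spot and return the same tip to it. Begin pilots at 0 to 100 mN across 10 seconds, reduce the rate if firing starts right away, and lock the settings for cream and vehicle. A fiber that stops responding to the ramp stays in the analysis as above the maximum. Test sustained firing in separate trials.

Calculate each fiber's after-to-before threshold ratio, then compare cream with vehicle within each fiber class. Decide beforehand what increase would matter, and claim selectivity only if the confidence interval excludes it.

There is only indirect evidence that ramps uncover more shifts, so retain the weights as a separately analyzed comparison. Be cautious with rapidly adapting afferents, which a slow ramp may fail to excite.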